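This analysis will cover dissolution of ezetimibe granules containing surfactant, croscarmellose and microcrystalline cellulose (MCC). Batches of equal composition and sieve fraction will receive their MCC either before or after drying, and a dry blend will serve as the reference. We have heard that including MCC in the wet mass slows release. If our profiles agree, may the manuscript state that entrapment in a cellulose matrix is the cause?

We will present entrapment as the likeliest explanation, with slightly greater crystallinity and slower breakup of granules poorer in croscarmellose as lesser candidates. The effect itself can be stated directly: in this formulation, drying everything together halves early release relative to adding MCC afterwards, and it trails even a dry blend.

Because findings vary among laboratories studying different drugs, we will verify our ranking with triplicate dissolution at 10 and 45 minutes. Solubility and crystallinity cannot establish it. If it holds, we will recommend adding MCC after drying and write that early addition "slows release, most likely through entrapment."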